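In at least one mouse line expressing GCaMP3 in NG2 cells and their progeny, cells picked by live fluorescence in acute cortical slices and classed as oligodendrocytes lack myelin basic protein (MBP). They have linear I–V curves and are CC1+/NG2−, whereas precursors have rectifying curves and sodium currents and are NG2+/CC1−. It is tempting to read a linear curve and CC1 staining as signs of a myelinating cell, but doing so would assign your recordings to the wrong stage.

**What are these cells?**

They are most likely oligodendrocytes that are still differentiating, although stalled oligodendrocytes or CC1+ astrocytes remain possible. By default, call them putative differentiating oligodendrocytes and state that you selected them by live fluorescence.

**Why are myelinating cells absent from the sample?**

GCaMP3 fluorescence reportedly weakens with maturation, so myelinating cells could be too dim to see. That explanation is unproven, and there may instead be few labeled myelinating cells to find.

**Where does this apply?**

These cells lack MBP in layer IV of barrel cortex after Cre induction at P3–P5, at about one month of age and even at three months. With other reporters, regions or induction ages, allow for the same problem until you have staged your own cells.

**How can I stage a recorded cell?**

Stain for MBP as well as CC1 and NG2. One workable recipe for MBP is to fill cells with 5 mM biocytin, fix the slices and permeabilize them overnight in 1% Triton X-100 with 10% goat serum. Incubate for four nights with anti-MBP (1:100) in the same solution. Wash, then add secondary antibody and fluorescent streptavidin, which reveals the biocytin, for two days at 4 °C. Image in 0.3 µm confocal steps. This takes about a week and gives the stage only after recording. Trust a negative result only if myelin at the same depth is stained.

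**What if I need myelinating cells?**

First stain spare fixed sections, matched for age, region and induction, for GCaMP3 (using anti-GFP), CC1 and MBP. Look for GFP+/CC1+ cells whose processes join MBP+ sheaths. If these are common while your patched cells lack MBP, your selection is missing them, so first try a reporter verified to stay bright in mature cells. If they are rare, try labeling myelinating cells independently of this line.

Either way, call a recorded cell myelinating only when it shows MBP+ sheaths.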